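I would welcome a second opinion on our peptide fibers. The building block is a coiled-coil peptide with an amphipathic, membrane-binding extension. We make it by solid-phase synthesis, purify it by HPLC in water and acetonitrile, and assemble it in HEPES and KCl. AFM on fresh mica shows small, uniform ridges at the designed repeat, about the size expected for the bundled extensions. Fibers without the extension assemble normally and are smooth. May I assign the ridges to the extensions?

Yes, that is the reasonable reading. Such a deletion becomes ambiguous when a membrane-binding protein comes from cells, because host lipid can apparently survive purification, gather at repeating sites and disappear along with the domain that holds it. Your peptide was chemically synthesized and has met neither membranes nor detergent, so there is no source for that cargo and no need for a lipid assay. Measure ridge height and spacing across independent assemblies, allow for tip broadening, and present the smooth fibers as support for your assignment.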